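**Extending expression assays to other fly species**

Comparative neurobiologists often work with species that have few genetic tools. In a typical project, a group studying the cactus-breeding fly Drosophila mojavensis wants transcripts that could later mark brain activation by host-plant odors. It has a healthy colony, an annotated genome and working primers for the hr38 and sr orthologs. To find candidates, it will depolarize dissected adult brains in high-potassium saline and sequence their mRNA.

Settle the collection time before making libraries. It is tempting to adopt the hour used after optogenetic or thermogenetic firing in D. melanogaster, but even in that species the interval is too brief for KCl. After an hour in potassium, hr38 has little more than doubled, sr has barely moved, and most induced genes reflect stress. A broader and stronger response takes about 90 minutes.

Treat 90 minutes as a starting point. The evidence is slim even for D. melanogaster, the maximum may fall later, and another species may differ.

1. Prepare saline with 85–90 mM KCl, subtracting NaCl to keep osmolarity constant.
2. Incubate separate pools for 60, 90 and 120 minutes, lysing each immediately.
3. Pair every pool with one held equally long in normal saline, and collect freshly dissected brains too.
4. Measure hr38, sr and a few heat-shock transcripts by qPCR.
5. Sequence the earliest time at which the activity markers stand clearly above controls and stress no longer dominates.

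If the first samples show mainly heat-shock induction, examine the later ones before concluding that the brains failed to depolarize.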